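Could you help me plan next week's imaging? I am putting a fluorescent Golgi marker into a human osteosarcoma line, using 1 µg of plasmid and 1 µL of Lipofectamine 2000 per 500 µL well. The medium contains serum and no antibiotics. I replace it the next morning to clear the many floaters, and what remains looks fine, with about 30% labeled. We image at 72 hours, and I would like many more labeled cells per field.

The floaters you clear each morning are the important detail. They may be cells killed by lipofection-induced apoptosis, which your medium does not block and the attached survivors conceal.

Keep your complexes unchanged, but pretreat each well for 20 minutes with 100 µM Q-VD-OPh, a broad caspase inhibitor. That takes 1 µL of a 50 mM DMSO stock. Transfect without removing it, and **put it in the next morning's medium too**. At 48 hours, wash twice and feed normally until imaging. You may gain both denser fields and a higher labeled percentage.

Because few lines have been examined, first compare 10, 30 and 100 µM with matched DMSO, using three wells each plus untransfected wells. Save the floaters at the medium change in these test wells and return them with the fresh medium. At 48 hours, harvest everything, count live labeled cells with a viability dye, and check that PARP cleavage falls. Use the smallest fully effective dose.

Caspases cleave Golgi proteins during apoptosis, so omit the treatment if that breakdown is your subject.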